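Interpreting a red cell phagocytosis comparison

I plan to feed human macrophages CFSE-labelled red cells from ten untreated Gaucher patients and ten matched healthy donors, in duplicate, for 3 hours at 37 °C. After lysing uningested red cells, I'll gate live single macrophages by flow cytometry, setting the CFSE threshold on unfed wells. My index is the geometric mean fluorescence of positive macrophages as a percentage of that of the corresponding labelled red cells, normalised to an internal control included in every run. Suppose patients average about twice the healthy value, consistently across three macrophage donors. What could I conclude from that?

Each engulfed red cell adds its CFSE to the macrophage, and lysis removes those left outside. Could fluorescence misrepresent the number eaten? Your index already corrects for labelling brightness and variation between runs. Acidification and digestion alter the signal, so it isn't an absolute count, but both groups meet the same macrophages for the same three hours. Dye handling would have to differ about twofold between groups to create this result, and there is little reason to expect that.

Because you measure only positive cells, the index describes load per participating macrophage. You could conclude that Gaucher red cells are phagocytosed more, with those macrophages taking up roughly twice as much red cell material.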